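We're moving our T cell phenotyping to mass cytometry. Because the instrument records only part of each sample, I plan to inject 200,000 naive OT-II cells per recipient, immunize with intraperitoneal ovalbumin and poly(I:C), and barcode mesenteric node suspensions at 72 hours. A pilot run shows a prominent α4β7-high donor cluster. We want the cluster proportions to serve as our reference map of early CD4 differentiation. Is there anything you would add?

Add barcodes for recipients of 5,000 and 50,000 cells, pooling low-dose nodes into independent replicates if events are scarce. Whatever the instrument, large OT-II transfers enlarge the α4β7+ share at 72 hours, even though rivalry for antigen would seem likely to shrink it.

Collect all three doses on days 3 and 5 and cluster them together. Subtract the 5,000-cell α4β7+ percentage from each higher-dose value, with confidence intervals. The surplus should vanish by day 5, while CXCR5+ frequency should be similar across doses. Anchor your early map to the smallest transfer.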